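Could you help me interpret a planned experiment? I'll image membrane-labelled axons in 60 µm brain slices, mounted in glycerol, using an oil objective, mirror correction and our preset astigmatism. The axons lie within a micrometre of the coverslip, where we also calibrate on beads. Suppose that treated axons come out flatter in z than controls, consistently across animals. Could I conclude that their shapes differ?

Reading flatness from a preset calibration in a thick specimen does give me pause. A calibration holds only while the optics form the same spots, and those change as light crosses more mismatched material. Tens of micrometres into a slice, residual spherical aberration makes spots rounder and squashes the reconstruction, unless astigmatism is increased to compensate.

What counts, though, is the tissue between molecule and coverslip, and you have a micrometre at most. The rest of the slice lies beyond your axons and adds nothing to that path error. So yes, a consistent difference would support a difference in shape. Keep the preset, assign z from the bead curve with your usual focal shift correction, and compare the groups with animals as your replicates.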